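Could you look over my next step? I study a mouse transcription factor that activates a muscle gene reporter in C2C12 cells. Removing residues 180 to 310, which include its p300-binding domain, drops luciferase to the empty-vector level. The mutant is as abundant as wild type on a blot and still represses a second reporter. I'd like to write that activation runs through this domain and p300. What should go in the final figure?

For now, write only that the mutant fails to activate. Removing that much can disable an intact activation element next door while sparing expression and repression.

Cover residues 180 to 310 and both flanks with gapless deletions of 10 to 25 residues, and assay fragments lacking the domain, keeping them targeted to DNA. If only a flanking deletion kills activation and a fragment carrying that flank works, reassign activation there.

Refill each inactivating gap with scrambled sequence of equal length, and score both reporters separately. An activity that returns probably needs spacing. Consider p300 after that.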